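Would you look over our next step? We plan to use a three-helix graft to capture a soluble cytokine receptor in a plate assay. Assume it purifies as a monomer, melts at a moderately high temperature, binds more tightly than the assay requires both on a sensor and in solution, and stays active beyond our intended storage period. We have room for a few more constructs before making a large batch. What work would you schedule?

I would go straight to production with the current design. Extra constructs are worthwhile when a folded graft binds poorly. In that situation I would spread single disulfides over the bundle, including a distant pair, because a crosslink far from the motif can raise apparent affinity more than tenfold even in a stable protein.

On your assumptions, there is nothing to rescue. The monomer already exceeds your binding requirement, the solution measurement supports the sensor result, and it lasts as long as you need. Adding cysteines would bring a risk of mispairing without a benefit that the assay needs.

Prepare the large batch by your existing procedure and check by size exclusion that it is still monomeric. Compare its binding with a retained small-scale sample over a concentration series, including the natural cytokine as a positive control. Next, optimize the coating concentration, blocking and washes, and check the standard curve and recovery in your sample matrix.

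Leave the spare constructs unordered, aliquot the batch, and put the time into validating the plate assay.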